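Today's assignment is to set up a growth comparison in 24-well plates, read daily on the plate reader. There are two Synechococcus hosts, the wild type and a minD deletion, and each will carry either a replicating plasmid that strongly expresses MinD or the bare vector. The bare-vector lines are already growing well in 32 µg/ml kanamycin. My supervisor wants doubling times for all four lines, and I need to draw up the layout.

Filling every well at 32 µg/ml would be easy, but I might end up measuring death. Too much MinD interferes with division, and strong selection may drive up plasmid copy number. I should be prepared for a working dose near 3 µg/ml. That tenfold drop is only a guide from a different cyanobacterium, so my first plates will test it.

Each host gets its own plate, with columns at 32, 16, 8, 4, 2 and 1 µg/ml and rows for MinD, bare vector, no plasmid and blanks. The deletion host may tolerate more, having no MinD of its own. Meanwhile, the expressing stocks go into 2 µg/ml.

The first curves could point me about fourfold too high. I will therefore reseed several times, spinning down samples each round to look for blue pigment from burst cells.

For doubling times, I will use a shared dose that gives lasting growth without lysis, after confirming plasmid retention and elevated MinD on a blot. Should untransformed cells grow there too, I will rely on early passages and frequent plasmid checks.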